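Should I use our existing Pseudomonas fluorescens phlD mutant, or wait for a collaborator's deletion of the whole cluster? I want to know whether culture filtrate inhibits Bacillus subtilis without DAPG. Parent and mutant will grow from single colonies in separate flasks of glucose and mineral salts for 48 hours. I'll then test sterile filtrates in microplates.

Removing a pathway's first step can mislead when another source keeps the output going. There is a similar trap with the protein annexin A2, which still gets clipped when either of two proteases is inhibited. In soil, a phlD mutant might take up phloroglucinol from its surroundings and finish making DAPG.

That needs a supplier, however, and your flasks have none. The medium contains no phloroglucinol, the parent grows separately, and filtration removes the mutant before Bacillus enters the experiment.

Use the mutant you have, with your normal medium blank. If its filtrate still inhibits growth, you can conclude that something besides DAPG is active.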